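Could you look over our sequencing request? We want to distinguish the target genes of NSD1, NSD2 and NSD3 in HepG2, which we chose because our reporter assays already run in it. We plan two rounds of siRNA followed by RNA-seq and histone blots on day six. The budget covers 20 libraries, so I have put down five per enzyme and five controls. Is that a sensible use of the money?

Measure all three enzymes in your stock before submitting, and expect to drop NSD1. Although it is widespread elsewhere, its mRNA in HepG2 reaches only about 1% of TBP at most. Five replicates would probably just make that siRNA's off-target effects look convincing.

Begin with two independent untreated HepG2 datasets. Express each target and TBP per million of the protein-coding total, and distrust values under 1. Then do RT-qPCR and immunoblots on your cells alongside a known positive line. Judge raw Ct values against a control with the reverse transcriptase omitted.

Keep NSD1 if you find a band of the expected size that knockdown eliminates. Reported knockout effects in HepG2 remain unexplained, so let your own blot decide.

If only NSD2 and NSD3 are detectable, use five libraries each for control, the two single knockdowns and the double, at equal total siRNA. Confirm protein loss and assess H3K36me2 relative to total H3 before sequencing, then validate key genes by rescue. Bear in mind that those targets may not carry over to cells that make NSD1.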